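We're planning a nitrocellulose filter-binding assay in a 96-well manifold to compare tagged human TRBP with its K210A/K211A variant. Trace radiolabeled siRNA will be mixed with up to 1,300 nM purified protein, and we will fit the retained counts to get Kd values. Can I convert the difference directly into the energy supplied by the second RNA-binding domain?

Your filter retains an siRNA whether it carries one protein or many, so the counts cannot tell you whether the two variants make comparable complexes. With this mutant, that matters. On native gels it binds siRNA weakly yet migrates behind wild type, and by gel filtration its complex gets bigger as protein increases. How much that assembly affects a fitted Kd, if at all, is unsettled.

Those two methods are where the behavior is known, so use them as the starting check on your filter assay. Titrate both proteins to 1,300 nM against 0.5 nM probe on one native gel. Then, most importantly, compare them on Superdex 200 at 330, 650 and 1,300 nM, with 300 nM siRNA and 150 mM NaCl. Inject the RNA and proteins separately too.

Reserve ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] for binding steps whose compositions agree. If the mutant peak is larger or moves earlier with concentration, publish the filter value as an apparent Kd beside the size, and drop the claim about dsRBD2's energy.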